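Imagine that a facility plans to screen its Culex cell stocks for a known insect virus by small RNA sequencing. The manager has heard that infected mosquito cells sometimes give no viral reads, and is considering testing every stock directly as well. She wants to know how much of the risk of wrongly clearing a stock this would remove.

Small RNA profiles reflect how cells process viral RNA, so they report infection only indirectly.

**Could these libraries miss an infection?** Possibly. A complete miss is known for densovirus in an Anopheles Mos55 stock, which justifies checking Culex.

**How much risk would direct testing remove?** No fraction can be promised, because the frequency of misses is uncertain.

**What should she do?** She should run RT-PCR on DNase-treated RNA for two viral regions, with host-gene, known-positive, no-template and no-reverse-transcriptase controls, and treat confirmed positives as infected whatever their libraries show.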